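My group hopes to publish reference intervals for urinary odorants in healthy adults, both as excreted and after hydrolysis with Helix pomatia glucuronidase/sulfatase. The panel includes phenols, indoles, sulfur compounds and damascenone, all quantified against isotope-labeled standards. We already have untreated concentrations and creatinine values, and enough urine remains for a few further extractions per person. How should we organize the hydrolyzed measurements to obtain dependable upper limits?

Upper limits depend on your highest samples, which are the first to exceed calibration when standards are too dilute. Predicting increases from functional groups invites this, because even odorants lacking a conjugation site can climb ten- to thirtyfold.

Build a dedicated hydrolysis mixture in which each standard amount equals the untreated median × urine volume × a planning factor. Use approximately 3 for skatole, 11 for methional and vanillin, 16 for dimethyl trisulfide, 25 for ethyl- and vinylguaiacol, 30 for damascenone, and 600 for indole and guaiacol. Support for these figures is sparse, so verify them on several participants first.

Incubate 10 mL urine with 10 mL pH 5 acetate buffer and 0.2 mL enzyme (at least 100,000 units/mL) for 15 hours at 37 °C, then spike and extract. Aim for equal analyte and standard, calibrating fivefold either way. Reanalyze samples outside that window with revised spikes, since dropping or capping high values would lower your limits.

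Finally, normalize to creatinine and estimate percentiles with confidence intervals, labeling the treated intervals as specific to this procedure.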